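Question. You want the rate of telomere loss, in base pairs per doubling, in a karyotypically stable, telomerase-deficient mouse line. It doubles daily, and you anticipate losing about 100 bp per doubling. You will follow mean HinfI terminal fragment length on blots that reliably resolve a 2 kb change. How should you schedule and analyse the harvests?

Model answer. The schedule rests on a reading that includes more than its target, which ordinarily means an overestimate. When bacterial polysaccharide is judged by Congo red lost from solution, dye precipitated by gentamicin is mistakenly counted too. Here, about 10 kb of subtelomere accompanies the repeats and exaggerates every absolute length.

But the quantity requested is a slope. The added DNA stays constant as the ends erode, and adding a constant to every point leaves a slope untouched. A 2 kb change should take about twenty days, so harvest parallel cultures on days 0, 20, 40 and 60, growth permitting. Regress the uncorrected means on counted doublings and report that rate.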